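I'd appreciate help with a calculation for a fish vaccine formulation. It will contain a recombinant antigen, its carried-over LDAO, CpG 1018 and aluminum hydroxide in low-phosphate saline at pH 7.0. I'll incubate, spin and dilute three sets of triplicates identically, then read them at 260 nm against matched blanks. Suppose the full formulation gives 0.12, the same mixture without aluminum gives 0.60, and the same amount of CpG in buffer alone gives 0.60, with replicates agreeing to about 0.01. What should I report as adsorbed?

Start by comparing your two aluminum-free sets, because they decide whether depletion can be read as adsorption. With your numbers, recovery in the presence of antigen and LDAO is 100 × 0.60/0.60, or 100%. Nothing in that mixture is removing CpG, so the usual calculation stands.

The comparison matters because LDAO at 0.05% w/v takes CpG 1018 out of low-phosphate saline without help from aluminum, even at pH 7.0, where the tube stays clear. A control containing the detergent then loses CpG too, and normalizing to it conceals the loss. That is why LDAO is best kept as low as an antigen permits. Laboratories get differing results on the effect, so each should check recovery with and without detergent in its own buffer. Your design already does this, with the antigen included and with identical handling.

Work through the data as follows.

1. Subtract the matched blank from every reading, so that absorbance from the other ingredients isn't counted as CpG. Your figures already include this step.
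2. Average each set of triplicates and note the scatter. As all the dilutions are equal, no dilution correction is needed for a ratio.
3. Set the mixture lacking aluminum beside CpG in buffer alone. A shortfall beyond the scatter would signal loss unrelated to the adjuvant, and these values show none.
4. Calculate percent adsorbed as 100 × (1 − full formulation/aluminum-free mixture). Here that is 100 × (1 − 0.12/0.60), or 80%.
5. If you need the bound amount per dose, multiply the CpG in a dose by 0.80.

Those readings would give you no reason to alter the detergent or change assays. Report 80% adsorbed with its replicate spread, and list both aluminum-free values beside it.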